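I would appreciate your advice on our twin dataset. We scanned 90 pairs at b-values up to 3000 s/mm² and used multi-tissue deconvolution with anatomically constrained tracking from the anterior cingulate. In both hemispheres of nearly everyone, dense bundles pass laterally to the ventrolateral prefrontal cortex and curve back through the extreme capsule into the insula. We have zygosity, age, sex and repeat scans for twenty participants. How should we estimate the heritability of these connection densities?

Your streamlines already reach both lateral targets in nearly everyone, and they take the route expected from macaque tracing. That settles the main concern with these pathways.

They are often lost where they cross the cingulum, forceps minor and anterior thalamic radiation, because strong anterior–posterior orientations steer tracking away. When lateral streamlines are scarce for that reason, one can divide directional amplitudes in the crossing region by their standard deviation across participants. Your reconstruction is getting through, so keep the orientation distributions as they are. Reweighting would add an unnecessary manipulation that is untested with multi-tissue deconvolution.

I would proceed as follows.

1. Finish routine quality control for motion, distortion and tissue segmentation. Inspect the few scans lacking a bundle, and decide exclusions without looking at zygosity or the other twin's result.
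2. Use one probabilistic tracking protocol throughout, with the same seeding rule and target definitions. Define cortical regions from anatomy, independently of the streamline results.
3. Calculate each connection's density as the fraction of seeded streamlines that reach its target. Decide beforehand whether to average hemispheres, and transform strongly skewed values.
4. Process the repeat scans identically and calculate intraclass correlations. Measurement noise lowers twin resemblance, so poor repeatability will limit the heritability you can detect.
5. Adjust for age, sex, head motion and intracranial volume, then examine the correlations for identical and fraternal pairs separately.
6. Fit a standard twin model with additive genetic, shared environmental and unique environmental components. Heritability is the additive genetic variance divided by the total variance.
7. Report confidence intervals and account for testing more than one connection. With ninety pairs, expect wide intervals and limited ability to separate genetic from shared environmental effects.

Describe the outcome as the heritability of a tractography measure, since streamline density also depends on pathway length and shape. Include representative trajectories so that readers can judge the anatomy.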